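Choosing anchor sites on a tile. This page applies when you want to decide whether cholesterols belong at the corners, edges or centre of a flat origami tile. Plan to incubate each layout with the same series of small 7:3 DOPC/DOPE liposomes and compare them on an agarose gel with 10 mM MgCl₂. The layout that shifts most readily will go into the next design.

1. Load a cholesterol-free tile with and without liposomes in the usual buffer. Magnesium can attach bare tiles, making poor layouts look good. Labs differ on this, and the evidence is just gel images, so check yours.
2. If it doesn't shift, keep the buffer, since the control shows no interference.
3. Otherwise, make everything Mg²⁺-free, including gel and tank, with 500 mM NaCl in the samples to support folding.
4. Check the exchanged tiles, since some designs may unfold. Choose a layout once they prove intact and the bare tile no longer shifts.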